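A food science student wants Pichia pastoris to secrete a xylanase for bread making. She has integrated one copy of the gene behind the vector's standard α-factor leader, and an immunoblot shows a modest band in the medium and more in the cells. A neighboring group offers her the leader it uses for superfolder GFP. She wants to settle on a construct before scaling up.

**1. Can she adopt whichever leader suits GFP?**

No, because even superfolder GFP's needs depend on the host. The α-factor pro region mainly rescues its posttranslational entry into the endoplasmic reticulum (ER), which is unnecessary behind the cotranslational Ost1 signal peptide. An Ost1–pro hybrid speeds ER exit and serves this GFP well in Pichia. In wild-type Saccharomyces cerevisiae, it yields less than Ost1 alone and loses more to the vacuole through Vps10.

**2. What should she build and measure?**

She should put the xylanase behind Ost1 alone, the hybrid and the complete α-factor leader. She should grow single-copy integrants in parallel, immunoblot medium and cells, and check cleavage by product size or mass spectrometry.

**3. How should she pick the winner?**

She should weigh processing alongside yield, since the strongest band may contain uncleaved leader and direct Ost1 fusions tend to be cleaner. Results are mixed across labs and proteins, including fluorescent ones, so her original leader could still win. She should confirm her choice at production expression levels.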